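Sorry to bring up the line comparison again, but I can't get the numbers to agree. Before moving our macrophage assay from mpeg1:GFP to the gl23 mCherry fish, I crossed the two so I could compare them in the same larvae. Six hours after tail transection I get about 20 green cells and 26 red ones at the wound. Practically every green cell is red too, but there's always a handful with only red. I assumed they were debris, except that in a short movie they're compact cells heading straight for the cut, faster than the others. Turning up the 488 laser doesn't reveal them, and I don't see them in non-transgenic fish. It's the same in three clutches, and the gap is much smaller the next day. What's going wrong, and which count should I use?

The extra red cells are most likely neutrophils. The gl23 line can label a subset of them that mpeg1:GFP largely doesn't, though whether that reflects native mpeg1 expression or a quirk of the transgene is unclear. Compact, fast cells heading straight for the cut fit that well, as does the timing, since neutrophils peak around 6 h and then decline. Your controls argue against autofluorescence or simply underexposed GFP.

To check, cross gl23 to mpx:GFP (i114) or lyz:GFP, leaving out mpeg1:GFP, and image about ten larvae at 6 h with sequential scanning. If I'm right, the fast, compact red cells will be green throughout. For a quicker answer, image your existing double transgenics, fix immediately and stain with Sudan Black, though matching individual cells afterwards is fiddly. If they lack neutrophil markers, the next possibility is a macrophage subset in which the GFP transgene is silenced, which an mfap4 reporter or in situ would reveal.

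For now, use the green count of about 20, which also keeps your results comparable with earlier experiments. Don't pool the lines or apply a fixed correction, because the gap changes with time and could change with treatment. If you counted every red cell, a drug that only blocks neutrophils could appear to reduce macrophages.

If they are neutrophils and you still want gl23, keep the green neutrophil reporter in the background and score cells as neutrophils when both colours fill the same outline in individual slices. Red cells with only green inclusions still count as macrophages. It's also worth measuring red intensity in your existing stacks. If the extra cells are distinctly dimmer, a threshold validated against mpeg1:GFP may be enough.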